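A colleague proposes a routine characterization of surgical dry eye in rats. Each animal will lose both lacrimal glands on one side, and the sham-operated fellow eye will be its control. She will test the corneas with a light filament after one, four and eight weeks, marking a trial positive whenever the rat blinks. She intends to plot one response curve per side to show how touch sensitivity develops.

Split each trial's mark in two: one for a blink while the filament presses, and one for a blink immediately after it leaves. At one week, the dry eye gives fewer pressure blinks than sham but frequent release blinks, which are rare on the sham side. Her single curve would show early hypersensitivity and bury the reduced pressure response. This reversal is established in male Wistar rats, and is gone at four and eight weeks, when both ways of counting put the dry eye higher.

She should keep the contact time and release window constant, and plot the percentages of trials with a pressure blink, a release blink and either, counting each trial once in the last. Release blinks also need comparing with equally long untouched periods, since dryness raises spontaneous blinking. Their cause is unknown, so she shouldn't dismiss them or call them pain.

I would approve the plan provided she compares the eyes with and without release blinks at every visit. Agreement needs only a stated scoring rule. Disagreement means publishing both, with no hypersensitivity claim resting solely on the combined curve.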